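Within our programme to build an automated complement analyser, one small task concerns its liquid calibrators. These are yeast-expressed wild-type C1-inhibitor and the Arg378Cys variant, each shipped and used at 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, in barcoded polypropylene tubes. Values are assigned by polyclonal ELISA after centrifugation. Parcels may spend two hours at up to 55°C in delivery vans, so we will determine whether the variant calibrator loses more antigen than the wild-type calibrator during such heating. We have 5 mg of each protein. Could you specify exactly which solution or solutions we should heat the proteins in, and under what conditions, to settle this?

A heat challenge predicts shipping damage when it reproduces the solution, concentration, container and readout of the real product. Here all four can be matched exactly, because the product is a purified protein in a defined buffer.

C1-inhibitor is a metastable serpin that can polymerise or become latent on heating, and an extra cysteine could permit disulfide exchange. In plasma, albumin and small thiols could alter that behaviour, so a buffer result might not describe patient samples. These calibrators never encounter plasma in transit, however. Adding serum, carrier protein or reducing agent would introduce chemistry absent from the parcel. Likewise, yeast glycosylation may affect stability, but the yeast protein is the material being shipped.

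Aggregation depends on concentration, and adsorption depends on the surface and fill volume. Both are represented by using 250 μg/ml in the shipping tubes with the usual polyethylene glycol. Supply is no obstacle, since 5 mg gives 20 ml of each calibrator, enough for twelve tubes even at 1 ml each.

A polyclonal ELISA may still recognise soluble polymers or inactive protein, so unchanged antigen would not establish preserved function. The quantity of interest is nevertheless the assigned antigen value, which the routine centrifugation and ELISA measure directly. Any difference in antibody recognition between the two starting proteins cancels when each is divided by its own unheated control. Two hours at the maximum temperature covers the stated exposure.

Heat both proteins only in their shipping formulation: 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, normally filled into the barcoded tubes. Hold six tubes of each at 55°C for two hours and six at normal storage temperature. Bring all to room temperature, centrifuge and assay together as usual, then compare the fractions of antigen retained. This can be trusted to answer the shipping question.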